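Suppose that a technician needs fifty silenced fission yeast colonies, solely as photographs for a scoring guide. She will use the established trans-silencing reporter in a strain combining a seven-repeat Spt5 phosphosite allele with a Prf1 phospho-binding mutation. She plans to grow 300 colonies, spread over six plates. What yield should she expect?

Crowding is the obvious concern, but fifty colonies per plate leaves ample room to photograph each.

More interesting is that the strain carries a scaffold change besides its two named mutations. Such changes can lie hidden until other defects expose them. Cutting Spt5 from eighteen repeats to seven causes no silencing alone and barely affects the phosphosite mutant, yet turns its epistasis with Prf1 into strong synergy. Anyone assigning pathways must therefore test the double mutant at native length.

That effect will operate here, but it misleads only when the frequency is used to infer how the two mutations relate. The technician infers nothing of the kind, and a silenced colony serves her guide whichever mutations produced it. She should expect roughly three quarters of the colonies to be silenced, comfortably more than she needs, and can plate the strain as planned.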